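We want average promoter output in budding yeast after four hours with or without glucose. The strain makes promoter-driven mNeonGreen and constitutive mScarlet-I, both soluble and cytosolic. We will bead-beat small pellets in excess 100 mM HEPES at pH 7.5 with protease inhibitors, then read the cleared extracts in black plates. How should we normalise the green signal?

Uneven breakage is the common worry, but each broken cell releases both soluble proteins, so you have an internal reference. A subtler issue is that a treatment can change a reporter's brightness without changing what it reports. Blue stimulating light, for instance, can dim one colour of a luminescent sensor and imitate signalling.

In living yeast, glucose withdrawal acidifies some cells and dims mNeonGreen, probably by quenching it, while mScarlet-I stays bright. Such quenching requires the protein to be in acidic surroundings when it is read. Your proteins will have left the cells and equilibrated in the same strong buffer at pH 7.5, so that condition is missing.

Use the ordinary two-colour ratio. Subtract the background of an untagged extract from each channel, keep readings within the instrument's linear range, and divide green by red. Then compare fed and starved samples across independent cultures.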